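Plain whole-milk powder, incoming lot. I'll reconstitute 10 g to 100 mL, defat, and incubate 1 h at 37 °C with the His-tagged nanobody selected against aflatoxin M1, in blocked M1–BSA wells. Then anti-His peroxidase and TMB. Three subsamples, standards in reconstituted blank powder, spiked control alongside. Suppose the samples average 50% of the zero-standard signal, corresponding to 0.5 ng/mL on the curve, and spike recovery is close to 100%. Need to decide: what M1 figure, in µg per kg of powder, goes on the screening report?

Let's carry the units through first. We have 0.5 ng/mL in 100 mL of reconstituted milk, so 50 ng came from 10 g of powder. That is 5 ng/g, or 5 µg/kg. Provided standards and samples are mixed with nanobody in the same way, that dilution is already in the curve and we don't apply it again.

Could the milk itself be lowering the signal? Milk proteins can bind some M1 and interfere with antibody binding, but our standards are in reconstituted blank powder, so they experience much the same effects. To explain a halving of signal, this lot would have to behave very differently from the blank, and recovery near 100% argues against that. We are also reading at the middle of the curve, where it is most dependable.

What about defatting? M1 stays mainly in the skim phase, associated partly with casein, so little leaves with the cream. Our 10 g contains roughly 2.6 g of fat, and removing it changes the volume by about 3%. That is too small to alter a screening figure, and it cancels if the standards were spiked before defatting.

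Finally, the nanobody could recognize related aflatoxins. They would need to be present at levels comparable to M1 to matter much, and in plain milk powder, with no cereal or nut ingredients, M1 should dominate.

We therefore report approximately 5 µg of aflatoxin M1 per kg of powder, as an ELISA screening result with no recovery correction. We should also give the equivalent 0.5 ng/mL as reconstituted, because limits are often applied on a liquid-milk basis. That is around the commonly used 0.5 µg/kg limit and about ten times the EU limit of 0.05 µg/kg, so we hold the lot for confirmation by HPLC with fluorescence detection or LC-MS/MS.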